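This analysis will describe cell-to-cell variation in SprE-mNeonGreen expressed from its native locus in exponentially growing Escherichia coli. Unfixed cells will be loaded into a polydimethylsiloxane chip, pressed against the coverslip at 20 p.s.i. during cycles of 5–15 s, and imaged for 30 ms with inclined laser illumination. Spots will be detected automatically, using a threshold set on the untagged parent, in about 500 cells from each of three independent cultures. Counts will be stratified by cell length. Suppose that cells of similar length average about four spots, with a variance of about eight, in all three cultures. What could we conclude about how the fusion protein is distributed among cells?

Your variance is twice the mean, whereas a Poisson distribution would make them equal. If that excess proved false, the likely culprit would be something that changes detection in tagged cells, which the untagged parent cannot reveal.

One candidate is compression extinguishing the fluorophore. However, 20 p.s.i. is only about 1.4 bar, while pressure unfolding takes thousands of bar, and crowding generally stabilises compact folds such as this barrel. Moreover, losing molecules at random, whether through damage, immaturity or bleaching, moves the variance-to-mean ratio towards one. At 70% detection, your observed two would imply a true value of about 2.4. Merging of nearby spots also tends to narrow the distribution.

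The more relevant candidate is detection that differs between cells, because flattening or illumination is uneven. This adds variance and could recur in every culture. To generate all four extra units of variance at a mean of four, though, efficiency would need a coefficient of variation of 50%. A more plausible 10–20% adds only about 0.2–0.6. Gross unevenness would also show up as a dependence of counts on field position or pressing cycle.

You could therefore conclude that the fusion is present at a few detectable copies per cell and is distributed more unevenly than Poisson, with a Fano factor near two and a coefficient of variation near 70%, beyond what cell length explains. The true Fano factor may be somewhat higher. This fits production in small bursts, although snapshots cannot separate bursting from persistent differences in expression rate between cells.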